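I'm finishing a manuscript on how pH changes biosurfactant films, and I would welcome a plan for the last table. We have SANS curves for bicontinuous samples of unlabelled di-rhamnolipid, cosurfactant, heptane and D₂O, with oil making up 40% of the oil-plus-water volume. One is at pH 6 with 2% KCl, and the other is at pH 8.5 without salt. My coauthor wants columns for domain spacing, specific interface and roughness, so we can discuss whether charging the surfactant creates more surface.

Settle whether each curve has a Porod region before filling those columns. Sugar headgroups probably contribute extra high-q intensity, which a routine fit turns into too much area and too little roughness. Salt-free, deprotonated di-rhamnolipid can show a shoulder across the entire tail, so an apparent gain in surface could be an artefact.

Get the spacing d and correlation length ξ from Teubner–Strey fits. Remove an independently estimated background, provisionally fit I = Kq⁻⁴exp(−q²t²), and inspect q⁴exp(q²t²)I against q. If a hump or rise remains as you vary background and t sensibly, reject the model instead of shrinking the range.

At your composition, S/V = 0.24πK/Q, with Q = ∫q²I dq evaluated the same way for both samples. Geometry predicts that d(S/V)/0.48 is about 6–7, so distrust a much larger value.

Enter S/V and t as apparent wherever you find a plateau. Elsewhere, leave both blank and give d and ξ, perhaps with the model-dependent estimate S/V ≈ 3.4/d. Never borrow the pH 6 area for the other sample, because their real areas can differ.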